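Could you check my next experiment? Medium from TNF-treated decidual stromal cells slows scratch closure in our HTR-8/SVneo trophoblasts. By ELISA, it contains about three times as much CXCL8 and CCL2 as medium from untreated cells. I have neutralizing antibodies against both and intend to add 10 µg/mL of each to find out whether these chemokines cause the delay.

Aim to remove only the excess. Trophoblasts appear to need baseline CXCL8 and CCL2, so near-complete blockade could itself slow closure and hide a rescue. Run scratches with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL of each antibody, singly and together, shifting the range for potency. Test every dose in both media alongside isotype matched for total IgG. Choose the lowest dose that brings treated wells near the closure of control medium with isotype, without slowing controls. Evidence for this optimum is thin, so check it by adding graded chemokines to control medium.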